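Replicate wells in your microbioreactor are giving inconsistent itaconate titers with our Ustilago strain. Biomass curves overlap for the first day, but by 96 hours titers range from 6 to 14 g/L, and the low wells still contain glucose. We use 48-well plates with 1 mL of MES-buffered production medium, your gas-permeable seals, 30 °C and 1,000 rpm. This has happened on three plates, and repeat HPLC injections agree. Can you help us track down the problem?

My best bet is uneven oxygen supply, most likely from seals wetted by splashing or foam. Ustilago makes itaconate after nitrogen runs out and is sensitive to oxygen shortage, so wells can grow identically, then stall with glucose left. Its glycolipid surfactants can make wetting worse. Look for damp or crusted membrane above the low wells. The fix is a smaller fill and a fresh seal after any sampling, since faster shaking may add splashing.

Next is morphology. Stressed Ustilago can form filaments, clumps and wall growth that restrict oxygen transfer. Compare high and low wells under the microscope. If this is the cause, a yeast-like fuz7 deletion strain is the lasting fix.

Also measure their final pH, since MES buffers poorly below about 5.5. High producers should be more acidic. If the low wells are as acidic or more so, suspect exhausted buffer and check your chromatograms for other acids, such as malate. Use 100 mM MES at pH 6.5 as a baseline.

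Finally, map titers from all three plates. An edge pattern with reduced volumes suggests evaporation, which calls for humidity of at least 85% and water in the outer wells, though it is unlikely to explain the whole spread.

For the next run, use one inoculated master mix and scatter 0.8 and 1.0 mL fills across the plate, each with your current and 50% higher MES, giving twelve wells per condition. Log dissolved oxygen if your plates have sensors, and run three 250 mL flasks with 25 mL alongside. Tighter titers at the smaller fill point to aeration, while improvement with MES points to pH.

If the flasks agree but the wells still scatter, use flasks for titer comparisons meanwhile, and send us the run files, plate maps and seal photographs so we can check the seal lot, clamping and shaker.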